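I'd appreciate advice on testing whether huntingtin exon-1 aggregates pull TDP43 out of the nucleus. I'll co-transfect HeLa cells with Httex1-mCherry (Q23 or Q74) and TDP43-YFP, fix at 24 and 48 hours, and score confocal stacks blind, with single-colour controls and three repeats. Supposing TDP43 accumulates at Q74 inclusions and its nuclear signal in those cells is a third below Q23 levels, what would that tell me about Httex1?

Let's put Q23 and Q74 side by side and see what differs besides glutamine length. Both carry mCherry, but only Q74 packs it into an inclusion, so a tag effect needn't cancel completely. To explain the result, though, the tag would have to create recruitment that Httex1 otherwise lacks. mCherry is monomeric and only distantly related to YFP, so we expect little attraction between them. It can alter aggregation speed and inclusion structure, but expanded Httex1 aggregates without it, and polyglutamine inclusions readily collect proteins with low-complexity domains like that of TDP43. The tag is more likely to change the size of the effect than to create it.

Next, we're comparing selected inclusion-bearing cells with ordinary Q23 cells. They tend to express more Httex1 and may be sicker, so could they simply make a third less TDP43-YFP? Co-transfected plasmids tend to be expressed together, which would push their YFP upward, and lower synthesis wouldn't explain accumulation at inclusions. We can check the size of the loss in the same stacks by comparing cells with intact nuclei and similar total YFP. A bright inclusion also bleeds through more than diffuse Q23 does, but the Q74 single-colour control measures that directly.

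So we'd take the result to mean that expanded Httex1 recruits TDP43 to its inclusions and lowers the nuclear pool, by about a third in these overexpressing HeLa cells. That supports sequestration. It leaves open whether binding is direct, and whether TDP43 is caught after leaving the nucleus or before entering it. Staining endogenous TDP43 in cells expressing untagged Httex1 would be the natural way to extend the finding.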